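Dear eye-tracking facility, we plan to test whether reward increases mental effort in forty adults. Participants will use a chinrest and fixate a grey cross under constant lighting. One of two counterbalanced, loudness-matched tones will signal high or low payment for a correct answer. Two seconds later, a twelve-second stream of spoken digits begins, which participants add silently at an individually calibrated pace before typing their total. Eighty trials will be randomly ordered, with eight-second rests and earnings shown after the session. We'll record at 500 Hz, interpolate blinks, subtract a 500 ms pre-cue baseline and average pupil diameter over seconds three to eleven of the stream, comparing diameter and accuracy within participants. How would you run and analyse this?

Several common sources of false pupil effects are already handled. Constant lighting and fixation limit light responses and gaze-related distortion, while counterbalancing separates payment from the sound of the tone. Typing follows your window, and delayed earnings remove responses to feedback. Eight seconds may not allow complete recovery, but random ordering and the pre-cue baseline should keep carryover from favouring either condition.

The next question is whether mean diameter can register the effort you care about. The pupil is slow, taking around a second to approach its full response. An average can therefore miss effort that begins only just before the window closes, as when people prepare at the last moment for a predictable target. Little size difference has built up by then, and the rate of dilation can be more informative. Your window, however, opens three seconds into continuous addition and covers eight seconds of sustained work. The pupil has ample time to respond, and the brief response to the tone, five seconds earlier, should largely have faded.

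Could higher payment widen the pupil through excitement alone? It may contribute, since effort and arousal are closely linked, but that is an ordinary limit on interpretation. You are measuring during demanding calculation, payment depends on being correct, and individual pacing should leave room for accuracy to improve. Greater dilation with better accuracy would support increased effort, while dilation alone would deserve more cautious wording.

I would go ahead as planned. Keep baseline-corrected mean diameter over seconds three to eleven as the primary measure, and compare it and accuracy between payment levels within participants.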